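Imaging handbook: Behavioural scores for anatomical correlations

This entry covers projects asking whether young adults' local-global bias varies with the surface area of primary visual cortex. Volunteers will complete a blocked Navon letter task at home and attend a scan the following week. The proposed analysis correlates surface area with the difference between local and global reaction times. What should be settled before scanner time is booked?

1. Judge the score by its correlation across days, because anatomy can only track its lasting part. Navon reaction-time bias has a respectable split-half, yet retests near 0.4 over a week in young adults.
2. Do not count on a quick repair. Navon accuracy also retests poorly, and the reaction-time score has remained poor even in a much longer form.
3. Consider Kimchi-Palmer matching. Its single-match reaction-time bias retests near 0.7, so its weaker split-half is no reason to reject it.
4. Randomly interleave 32 single-match and 32 free-choice trials, presenting a 250 ms reference, a 250 ms blank and then both options until response. Subtract median correct global from median correct local reaction time on single-match trials. Follow this exactly, because reliability belongs to a particular score.
5. Revisit the hypothesis, since matching and Navon biases measure different things. If it requires Navon, redesign that task and test 60-75 people twice, a week apart, before scanning. Otherwise, book the scans with single-match bias as the primary score.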